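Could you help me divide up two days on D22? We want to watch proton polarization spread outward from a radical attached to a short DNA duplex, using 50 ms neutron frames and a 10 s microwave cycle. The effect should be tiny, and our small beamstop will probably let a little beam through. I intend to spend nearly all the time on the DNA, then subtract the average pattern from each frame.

Reserve enough time for an identically cycled solvent blank with comparable statistics. D22's detector modulates escaping beam by almost one part per thousand. That survives subtracting your average pattern and likely reaches your low-Q data.

Block the leak as well as you can, and never divide frames by an unchecked spot. Match the microwaves, trigger, framing, geometry and beamstop, and confirm that the solvent reproduces the spot modulation. Scale both runs alike, remove their means, and extract the cycle-frequency cosine and sine components. Assuming a steady detector, subtract the blank's components at each Q before interpreting the DNA signal.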